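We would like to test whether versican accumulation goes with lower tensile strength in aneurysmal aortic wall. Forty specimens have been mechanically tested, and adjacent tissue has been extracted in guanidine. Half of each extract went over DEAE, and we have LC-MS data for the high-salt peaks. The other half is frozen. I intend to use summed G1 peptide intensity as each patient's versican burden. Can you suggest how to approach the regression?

Measure G1 in the frozen, unfractionated halves before fitting anything, and use that as your predictor. Your present values mainly represent G1 still joined to glycosaminoglycan-bearing protein. Cleaved G1, including versikine, elutes earlier, so a wall rich in cleaved versican could rank as versican-poor. If cleavage also tracks strength, that could create, hide or reverse an association.

Begin with several matched extracts and peaks. Deglycosylate and trypsinise them alike, load equal peptide amounts, and calculate log2(peak/extract) for G1 and G3 separately. Expect negative G1 values, because fragment loss outweighs the roughly threefold general enrichment of proteoglycans. G3 may be positive, so agreement between whole-protein totals would not validate your current data. Confirm by blotting that versikine favours the extract and large versican the peak.

Avoid a single correction factor. The size of the loss is poorly established and may differ between patients.

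Then run all forty extracts and regress strength on log G1 intensity, labelled as total extractable G1. Keep high-salt G1 and G3 as separate secondary predictors describing chain-bearing forms.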